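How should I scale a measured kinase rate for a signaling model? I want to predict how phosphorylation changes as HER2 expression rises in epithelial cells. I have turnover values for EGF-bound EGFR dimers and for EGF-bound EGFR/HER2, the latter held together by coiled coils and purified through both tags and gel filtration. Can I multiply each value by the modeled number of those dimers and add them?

A bulk rate averages over every dimer in the tube, and an EGFR/HER2 preparation like yours may still be around half EGFR homodimer. That proportion is not well established, so determine it for your sample. Otherwise your two parameters may look too similar, flattening the predicted effect of exchanging an EGFR partner for HER2.

Quantify moles of EGFR per mole of HER2, R, by calibrated fluorescence or mass spectrometry. For a mixture of just those two dimers, f = 2/(R + 1) is the heterodimer fraction. If your assays were matched and the species act independently, the parameter you want is [k_mixture − (1 − f) × k_EGFR]/f, with rates per dimer. At f = 0.5, the real difference between the dimers is twice what you measured. Run the model across your uncertainty in f.

For an experimental check, swap EGFR's dimerization arm for a flexible linker, which disrupts self-pairing while retaining HER2 binding and phosphorylation. Verify that preparation's composition as well.

Finally, your corrected parameter describes tethered, solubilized receptors. Cellular EGFR/HER2 contacts are brief, so test the predictions in cells.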